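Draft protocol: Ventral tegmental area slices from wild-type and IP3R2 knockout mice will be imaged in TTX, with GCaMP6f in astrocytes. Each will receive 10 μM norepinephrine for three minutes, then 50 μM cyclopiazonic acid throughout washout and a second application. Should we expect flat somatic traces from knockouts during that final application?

Comments: Predicting silence from a single deletion is risky when related proteins can do the same job. In this region, most knockout somata can still produce a sustained rise, roughly a third the height of wild-type oscillations, probably through other IP3 receptors. Labs differ even over whether wild types respond, which your first application will settle for your preparation.

Any substitute release channel needs stored calcium, however. Cyclopiazonic acid blocks the pump that fills the store, so it drains whichever receptors remain. Expect essentially flat somatic traces, and run the draft as written.

1. Record the first application, noting whether wild types respond and the size and shape in each genotype.
2. Start cyclopiazonic acid immediately afterwards and maintain it through washout.
3. Reapply norepinephrine and compare each soma with its first response.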